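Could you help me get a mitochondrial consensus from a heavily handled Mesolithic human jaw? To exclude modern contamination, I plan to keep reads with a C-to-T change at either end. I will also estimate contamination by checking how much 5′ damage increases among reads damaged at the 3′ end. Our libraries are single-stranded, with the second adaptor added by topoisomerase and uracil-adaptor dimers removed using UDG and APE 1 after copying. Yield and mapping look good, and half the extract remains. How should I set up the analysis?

Plot C-to-T from each end before filtering anything, because both analyses rely on 3′ damage that your preparation may have erased. UDG attacks ancient uracils while the copied strand is still unfinished. The 3′ rise can disappear even though 5′ damage, yield and mapping hold up. Your filter would then recover fewer authentic reads, and your contamination estimate could rest largely on sequencing errors.

If that end is flat, use part of the remaining extract as follows.

1. Get a short, HPLC-purified, 5′-phosphorylated first adaptor carrying an abasic dSpacer instead of uracil.
2. Ligate it, copy with Taq, join the second adaptor and clean up.
3. Leave out UDG and APE 1, fill in for five minutes at 72°C before denaturing, and use a uracil-tolerant PCR enzyme.
4. Watch for dimers in a blank and a small dilution series, since this adaptor lets more through at very low input.

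The effect is not widely tested, so confirm by shallow sequencing that both ends now show damage. Then estimate contamination and call the consensus from the new library.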